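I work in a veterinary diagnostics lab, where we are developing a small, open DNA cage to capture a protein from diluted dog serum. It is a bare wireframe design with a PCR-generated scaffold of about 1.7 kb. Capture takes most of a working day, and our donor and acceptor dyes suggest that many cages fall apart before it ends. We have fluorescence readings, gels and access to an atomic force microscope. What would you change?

I would build phosphorothioate linkages into the scaffold to slow the serum nucleases, aiming for 15–20% α-thio-dNTPs in the PCR. Loading in as much as the enzyme accepts would backfire. You can still get plenty of scaffold at 50%, but it makes malformed, easily digested cages, and folding trouble is already present at 35%. Raising the staple excess is no remedy.

1. Make scaffolds at 0, 10, 15, 20 and 35%, substituting all four bases equally. Your leading candidate, 20%, takes 160 µM normal plus 40 µM α-thio-dNTP per base.
2. Anneal 20 nM purified scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂.
3. Inspect gels and AFM images, rejecting batches with more unfolded scaffold than the control.
4. Follow donor-only and doubly labelled cages in one serum lot, ending with DNase. Convert donor intensities to E = 1 − I_DA/I_D, then calculate survival as (E − E_digested)/(E_initial − E_digested).

Keep the well-folded batch that survives best. A rough doubling at ten hours is reasonable for mouse serum, but you must establish the benefit in dog serum yourself.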